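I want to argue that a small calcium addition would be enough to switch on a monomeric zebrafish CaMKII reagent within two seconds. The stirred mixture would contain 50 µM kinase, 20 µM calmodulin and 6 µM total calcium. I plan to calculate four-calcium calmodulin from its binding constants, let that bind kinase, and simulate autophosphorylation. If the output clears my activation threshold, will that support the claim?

Taking fully loaded calmodulin from an equilibrium equation is the customary route, but it could clear my threshold when detailed kinetics would fall well short. In well-mixed monomeric CaMKII models with scarce calcium, that whole shortcut can give roughly 100 times more early autophosphorylation than following each lobe. I need to check the same risk for the zebrafish protein, so my plan alone won't support the claim.

I need mass-action equations for nine calmodulin states, covering zero to two ions per lobe, each either free or attached to kinase. I'll constrain the constants with dissociation data and microscopic reversibility. Paired subunits will phosphorylate at around 1 per second with full calmodulin, and 10 to 20 times more slowly with just one lobe filled. Free and bound calcium must always add up to 6 µM.

Then I'll run my original calculation exactly as intended, and keep it only if the two agree at two seconds. I'll claim that the reagent switches on only if the kinetic prediction clears the threshold and a two-second phosphorylation measurement bears it out.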